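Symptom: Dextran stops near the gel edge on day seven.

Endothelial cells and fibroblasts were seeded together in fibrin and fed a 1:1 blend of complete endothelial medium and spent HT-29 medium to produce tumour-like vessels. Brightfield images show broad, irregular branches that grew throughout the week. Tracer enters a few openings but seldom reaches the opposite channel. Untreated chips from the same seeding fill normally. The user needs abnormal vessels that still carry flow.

Likely cause: The tumour-conditioned fraction is too high. At half or above, vessels keep sprouting and swelling into shapes that perfuse unpredictably. At two-thirds, the culture may also leave the chamber walls. Integrin αvβ3 continues rising with dose, so staining will not warn you.

Remedy: Reseed and give complete medium for 24 hours. Then remove supplemental VEGF and FGF from all chips, as this is the schedule on which the lower dose worked. From 48 hours, combine 1 mL conditioned medium with 2 mL fresh medium carrying the other supplements at 1.5 times normal strength. Restore a 10 mm head and reverse flow daily.

Verification: Repeat the 70 kDa dextran test on day seven. Dilute further if tracer cannot cross or the gel detaches, but tolerate some fragmentation around day five. One-third is a qualitative guide from a single colorectal line, so test weaker blends and a cell-free medium control.

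Also check: Unconditioned networks perfuse in some laboratories without growth factor withdrawal. Try both schedules, each with and without conditioning, particularly if controls begin failing.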